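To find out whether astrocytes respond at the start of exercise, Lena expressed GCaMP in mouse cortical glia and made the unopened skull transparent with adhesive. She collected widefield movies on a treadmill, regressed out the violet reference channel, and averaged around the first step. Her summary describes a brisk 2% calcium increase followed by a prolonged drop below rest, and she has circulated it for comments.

Neither phase can be called calcium yet. Running alters light absorption by blood, and under cleared bone even calcium-insensitive GFP can brighten quickly and then fade. Violet light samples tissue differently, so regression may leave both phases behind. Lena should express GFP alone in astrocytes, keep the preparation and optics unchanged, and run speed-matched bouts through her existing analysis. Only a clear departure from that control supports her claim. A glass window is likely to suppress the early artifact, but the late drop would still need the control.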